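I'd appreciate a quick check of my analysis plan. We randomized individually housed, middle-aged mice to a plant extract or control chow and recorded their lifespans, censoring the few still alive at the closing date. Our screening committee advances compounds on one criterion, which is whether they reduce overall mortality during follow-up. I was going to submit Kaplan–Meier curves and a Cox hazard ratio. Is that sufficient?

Yes, that answers the committee's question. Start the clock at treatment onset, run `coxph(Surv(t, event) ~ extract, data = d)`, check proportional hazards as usual with `cox.zph`, and submit the ratio and its 95% interval beside the curves.

You would need independent cohorts before attributing a benefit to slower aging or to lower baseline mortality. Those two fitted quantities can offset each other, and their shares can change between cohorts while the hazard ratio holds steady. Your criterion involves only overall mortality, so that difficulty does not arise. Proceed as planned.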